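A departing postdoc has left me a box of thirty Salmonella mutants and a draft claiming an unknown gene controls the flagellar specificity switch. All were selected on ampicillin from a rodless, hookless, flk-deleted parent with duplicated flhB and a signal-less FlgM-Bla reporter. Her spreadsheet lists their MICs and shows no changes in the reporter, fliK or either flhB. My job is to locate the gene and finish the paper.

An unchanged reporter can still leave through Sec if secY carries a prl mutation. With the usual flhB class hidden, that could explain roughly half this box, though the evidence for that share is slim. I will knock out fliP throughout and read secY in whatever stays resistant.

The others need no unknown regulator either. Partly working pores can let FliK trigger switching without a rod or hook, presumably by slowing its exit. I will check those original isolates for fliQ, fliP and fliR changes before keeping the draft's claim.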